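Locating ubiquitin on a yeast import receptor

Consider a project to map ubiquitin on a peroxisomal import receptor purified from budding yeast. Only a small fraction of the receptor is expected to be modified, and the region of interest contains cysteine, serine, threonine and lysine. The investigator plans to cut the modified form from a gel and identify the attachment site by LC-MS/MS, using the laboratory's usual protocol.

Denature this scarce sample in SDS at room temperature, without DTT or other thiols. Use TCEP if reduction is needed. Thiols cleave the thioester joining ubiquitin to cysteine, while heat and long, mildly alkaline incubations remove ubiquitin from serine. Both linkages survive routine boiling and in-gel digestion well enough for identification from abundant E2 conjugates, but the surviving fraction for cellular esters is unknown.

First, make standards. Wild-type UbcH5c supplies a thioester, and its C85S mutant supplies an ester. Incubate each at 0.5–10 μM with 0.028 μM E1 and 0.2 μM ubiquitin for 30 minutes at 37 °C in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP. Include reactions lacking ATP.

Second, compare boiled and unheated portions of the receptor and standards by gel or blot. Avoid heat wherever it weakens a conjugate, and otherwise reserve boiling for abundant material.

Third, excise the Coomassie-stained conjugates. Omit iodoacetamide, because its double adduct imitates ubiquitin's diglycine remnant. Digest overnight with 10 ng/μL trypsin in 50 mM ammonium bicarbonate and 5% acetonitrile, then extract with 50% acetonitrile and 5% formic acid.

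Fourth, run LC-MS/MS and search for +114.0429 Da on all four residue types, including charges three and four. The wild-type standard passes only when fragments locate the mass on cysteine.

Fifth, act on the outcome. Proceed if standards and receptor both work, and troubleshoot preparation if the standards fail. If only the receptor fails, the overnight digest near pH 8 may have removed an ester. Test whether three hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C does better.

If the site remains missing, use SILAC. Digest light high-molecular-weight and heavy unmodified bands separately, mix them, and normalise the ratios across the receptor. Look for depleted unmodified peptides and mutate their candidate residues, since peptide variation can exceed depletion. A recovering ratio implicates a residue. Pursue fragment spectra of that region to assign the linkage.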